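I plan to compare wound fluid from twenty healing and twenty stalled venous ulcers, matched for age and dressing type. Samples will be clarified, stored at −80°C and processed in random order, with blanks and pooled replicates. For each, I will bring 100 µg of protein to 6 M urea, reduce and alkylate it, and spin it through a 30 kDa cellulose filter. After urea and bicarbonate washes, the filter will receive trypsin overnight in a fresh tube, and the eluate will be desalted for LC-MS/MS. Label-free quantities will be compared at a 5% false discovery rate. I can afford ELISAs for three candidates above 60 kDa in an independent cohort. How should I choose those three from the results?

A hit is only useful to me if the ELISA measures the same molecular form that produced the difference in peptides. Run order and carryover are unlikely to create false hits, given the randomization and blanks, and intact proteins above 60 kDa should stay on a 30 kDa filter, especially once unfolded. Albumin will limit depth, but that mainly shortens my list. Variable plasma leakage could shift many proteins together, which I should recognize by their tracking albumin.

I am less sure that these proteins will be intact when they reach the filter. Stalled ulcers tend to be rich in elastase and metalloproteinases, and the 60 kDa figure describes the sequence in the database. A large protein cut up in the wound may hold together until urea and reduction release its pieces, and the smallest could then leave in the washes. Surviving pieces would also yield fewer fully tryptic peptides. I could therefore see a convincing decrease in stalled ulcers when the total amount is unchanged. Pooled replicates would reproduce that bias, and the false discovery rate would not protect me, because the groups really would differ. An ELISA might then show a decrease or nothing, depending on where its antibodies bind.

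I cannot tell how widespread this will be, but the same data should reveal much of it. A true abundance change should move peptides along the whole sequence together, whereas cleavage should tend to leave regional losses and more nontryptic ends. Increases in stalled ulcers are harder to explain by fragment loss.

I will keep the preparation as planned, add a semi-tryptic search, and plot each significant candidate's peptide fold changes along its sequence. Among those that shift consistently, without excess cleavage in stalled samples, I will take the three with the largest effects across patients whose ELISAs recognize the regions I actually measured.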